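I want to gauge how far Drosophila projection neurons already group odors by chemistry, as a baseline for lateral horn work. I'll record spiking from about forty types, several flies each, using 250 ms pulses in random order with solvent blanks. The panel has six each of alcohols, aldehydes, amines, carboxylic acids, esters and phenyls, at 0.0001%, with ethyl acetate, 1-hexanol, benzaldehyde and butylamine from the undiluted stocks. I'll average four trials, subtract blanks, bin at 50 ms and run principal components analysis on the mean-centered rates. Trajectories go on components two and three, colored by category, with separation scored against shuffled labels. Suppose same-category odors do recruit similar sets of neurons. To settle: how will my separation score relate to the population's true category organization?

I notice that four odors are undiluted while the rest are at 0.0001%, a millionfold difference in the liquid. Mean-centering leaves that amplitude difference intact, so I need to ask who supplies the variance.

Saturation and antennal lobe inhibition will compress the gap, but neat odors should still recruit many types, while the dilute ones recruit few. As a rough estimate, four odors driving 25 types at 100 Hz contribute a million units of squared response, whereas about 32 odors driving three types at 40 Hz contribute 150,000. The four would then hold most of the variance.

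Does skipping component one rescue this? I doubt it, because it removes mainly their shared activation. They have different patterns and time courses, so components two and three will largely describe differences among them. Each belongs to a different category and will lie far from its dilute relatives. Shuffling labels cannot recover structure that the projection has discarded.

I therefore expect the score to understate the true organization, possibly falling near chance, with four large loops and everything else bunched near the origin. That would make any lateral horn improvement look exaggerated. I would refit without those four, or record them at matched dilution, and also score separation using correlation distances across all types.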